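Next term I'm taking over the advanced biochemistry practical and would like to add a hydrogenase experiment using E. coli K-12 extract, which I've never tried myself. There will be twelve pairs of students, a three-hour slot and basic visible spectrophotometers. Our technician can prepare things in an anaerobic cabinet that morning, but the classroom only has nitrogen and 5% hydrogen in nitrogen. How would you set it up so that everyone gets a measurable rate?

Use hydrogen-dependent benzyl viologen reduction in sealed cuvettes. Your 5% mix gives about 40 µM dissolved hydrogen, enough for initial rates, so the main challenge is excluding oxygen.

Grow two liters anaerobically overnight in LB with 0.5% glycerol, 40 mM fumarate and 5 µM nickel chloride to favor hydrogenase 2. Sonicate in 20 mL of anoxic buffer and clear at low speed only, since the enzyme is membrane-bound. Freeze aliquots at minus 80 °C.

That morning, have the technician prepare five septum-sealed glass cuvettes per pair, each holding 2 mL of anoxic 50 mM MOPS, pH 7, with 2 mM benzyl viologen, plus sealed vials of extract and fresh 5 mM dithionite.

Students, wearing gloves, bubble with the hydrogen mix for five minutes using a vent needle, then add dithionite a few microliters at a time until faint violet persists, showing that oxygen is gone. They inject extract and follow 600 nm for three minutes, using about 7.4 per mM per cm and two viologens per hydrogen. Three extract volumes, say 10, 25 and 50 µL, and a thoroughly nitrogen-flushed control leave one spare.

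Rehearse with the same batch, adjusting it to give 0.1 to 0.3 absorbance units per minute. If a cuvette fades in class, air has entered, so swap in the spare.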